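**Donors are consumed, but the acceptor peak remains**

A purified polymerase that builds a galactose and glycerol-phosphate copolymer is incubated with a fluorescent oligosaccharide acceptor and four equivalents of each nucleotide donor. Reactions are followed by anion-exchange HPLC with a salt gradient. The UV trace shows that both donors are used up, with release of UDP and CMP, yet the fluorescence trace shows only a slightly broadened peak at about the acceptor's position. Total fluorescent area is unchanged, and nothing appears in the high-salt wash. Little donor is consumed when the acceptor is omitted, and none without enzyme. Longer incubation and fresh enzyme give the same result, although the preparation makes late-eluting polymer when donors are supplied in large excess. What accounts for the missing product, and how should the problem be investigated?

The product is most likely hidden in the acceptor peak. If the enzyme releases its chain between additions, four equivalents are shared across the acceptor pool, giving only about four repeats per chain on average. Each glycerol phosphate increases retention, but each neutral galactose reduces it, and on short chains the two can cancel. Chains carrying five or so repeats can therefore nearly coelute with the acceptor, explaining the broadening, the conserved fluorescence and the need for excess donor to see late polymer.

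The less likely alternative is acceptor-stimulated donor hydrolysis, which your acceptor-free control does not exclude. I would investigate in this order:

1. Run the reaction on a 25 to 30% polyacrylamide gel beside untreated acceptor and single-donor reactions. Image the fluorescence, then stain with Alcian blue and silver, which may miss the shortest chains. A ladder or smear distinct from those controls shows elongation. Include an acceptor-spiked reaction to expose small mobility differences. HILIC or capillary electrophoresis are alternatives.
2. Collect the broadened peak, desalt it and run negative-ion mass spectrometry alongside untreated acceptor. A series spaced by about 316 Da, with intermediates differing by 162 Da for galactose or 154 Da for glycerol phosphate, would establish extension. Desalt gently, since these polymers can be acid labile.
3. Titrate both donors through 1, 4, 10, 30 and 100 equivalents, lowering the acceptor concentration to save material. With distributive elongation, expect little movement at low ratios, then progressively later products. Include each donor alone, since a single galactose should give an earlier peak and a single glycerol phosphate a later one, depending on which the acceptor's end takes.
4. Inject less and look on both sides of the peak, because short products can elute earlier. A flatter salt gradient may still fail to resolve them, so an unmoved peak does not rule out extension.
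5. If the acceptor really is unchanged by gel and mass spectrometry, assay for free galactose and glycerol phosphate. Amounts matching the released nucleotides would establish hydrolysis, in which case try more acceptor, less enzyme and shorter incubations.

If you simply want long polymer, raise the donor to acceptor ratio, since more time or enzyme cannot help once the donors are exhausted. Score short products by gel, and keep anion exchange for single transfers and longer polymer.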